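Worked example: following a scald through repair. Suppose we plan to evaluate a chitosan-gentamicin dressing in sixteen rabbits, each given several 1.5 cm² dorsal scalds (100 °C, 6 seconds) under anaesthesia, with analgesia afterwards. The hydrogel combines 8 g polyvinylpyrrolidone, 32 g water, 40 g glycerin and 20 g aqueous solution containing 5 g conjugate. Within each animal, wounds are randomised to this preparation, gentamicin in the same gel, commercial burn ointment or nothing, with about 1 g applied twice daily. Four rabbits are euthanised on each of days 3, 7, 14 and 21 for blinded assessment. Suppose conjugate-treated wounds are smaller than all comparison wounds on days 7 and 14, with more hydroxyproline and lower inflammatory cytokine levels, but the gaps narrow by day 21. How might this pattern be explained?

Start with the timing. A scald is dominated by inflammation for the first few days, followed by granulation, collagen deposition, contraction and re-epithelialisation over the next two weeks or so. Hydroxyproline reflects collagen content, so more of it, with lower cytokines and smaller wounds, suggests an earlier move from inflammation into repair.

Could the base be responsible? A gel containing 40% glycerin and 8% polyvinylpyrrolidone covers the wound and changes its hydration, which could contribute to an advantage over no treatment. However, the gentamicin wounds receive the same base in the same amount on the same schedule, and the conjugate outperforms them too. The base therefore cannot account for that gap. Randomising within each rabbit also balances differences in the animals' healing capacity.

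Next, consider what the conjugate offers. Gentamicin suppresses susceptible bacteria, while positively charged chitosan adheres to tissue and bacterial surfaces, can hold the antibiotic locally, and can support fibroblast activity. These are plausible contributors, although the measurements do not apportion the benefit among them.

Finally, small scalds in healthy rabbits largely heal anyway. Once the leading wounds are nearly closed, they have little area left to lose, and the others catch up.

The pattern is best explained by the conjugate accelerating repair, with earlier resolution of inflammation and earlier collagen deposition on days 7 and 14, and the gaps narrowing by day 21 as all wounds approach closure.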